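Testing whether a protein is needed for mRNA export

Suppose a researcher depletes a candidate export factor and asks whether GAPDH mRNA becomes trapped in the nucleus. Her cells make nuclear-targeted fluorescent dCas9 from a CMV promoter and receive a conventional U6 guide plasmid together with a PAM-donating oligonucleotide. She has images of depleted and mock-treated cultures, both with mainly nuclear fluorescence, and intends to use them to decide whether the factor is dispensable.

An export defect is detectable only if the reporter leaves the nucleus when export is normal. Here it may be unable to do so. One guide cassette can load too little of the dCas9 made from CMV, and the unloaded majority lingers in nucleoli regardless of what the mRNA does. Similar images therefore cannot clear the candidate.

The remedy is to raise the proportion of guide to protein. Three to six full transcription units, each comprising U6 promoter, spacer, scaffold and terminator, are placed on one marked plasmid. Where feasible, dCas9 is expressed from a doxycycline-inducible promoter, at a level that leaves the cytoplasm dark in the absence of guide.

The assay is then calibrated in undepleted cells, with the oligonucleotide present. For about 100 transfected cells, calculate R = (C − B)/(N − B), where C and N are mean cytoplasmic and nuclear intensities and B is background. Because requirements vary between systems, compare one, three and six units against corresponding non-targeting plasmids. Only when R clearly exceeds its control, and smFISH agrees, should the depletion be repeated and interpreted.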